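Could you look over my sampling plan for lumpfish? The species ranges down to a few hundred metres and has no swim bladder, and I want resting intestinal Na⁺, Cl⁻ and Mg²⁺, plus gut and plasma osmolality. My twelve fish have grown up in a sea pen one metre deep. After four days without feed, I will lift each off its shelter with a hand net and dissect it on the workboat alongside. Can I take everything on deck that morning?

Yes, go ahead. Deck samples become misleading when fish are dragged up from depth, which can apparently force seawater into the intestine and imitate an absorption gradient. Such fish need to recover at habitat temperature first. Yours live within a metre of the surface and undergo no such ascent.

Net them singly, bleed promptly, euthanise and collect each segment separately. Record gut contents, remove solids and compare segments with fish as a random effect. Check that gut and plasma osmolality are close, and report resting values for pen-reared lumpfish.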